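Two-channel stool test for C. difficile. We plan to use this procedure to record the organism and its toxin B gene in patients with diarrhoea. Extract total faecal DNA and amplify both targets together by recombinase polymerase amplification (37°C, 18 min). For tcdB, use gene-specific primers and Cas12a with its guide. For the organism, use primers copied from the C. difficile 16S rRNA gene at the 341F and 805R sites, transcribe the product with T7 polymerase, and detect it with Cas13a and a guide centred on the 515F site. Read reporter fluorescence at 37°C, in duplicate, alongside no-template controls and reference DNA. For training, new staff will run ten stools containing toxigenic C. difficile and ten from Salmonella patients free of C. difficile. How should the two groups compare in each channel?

The comparison depends on whether each channel recognises sequence peculiar to C. difficile. Amplification at 37°C tolerates some mismatches, so DNA from Salmonella or other gut bacteria could conceivably give false positives. For tcdB, though, an unrelated product would have to amplify and also carry a close match to the guide beside a suitable PAM. Salmonella has no tcdB, and related clostridial toxin genes are uncommon in stool, so I would expect little trouble there.

The 16S channel has a much larger problem. The 341F, 515F and 805R sites are used for universal bacterial surveys because they are conserved across most bacteria. Copying them from C. difficile does not make them specific. Your primers will amplify 16S from the ordinary gut flora as well as Salmonella, and the guide will recognise the conserved site within those products. A few mismatches at the guide's edges might exclude some species, but many abundant relatives should match well enough. The roughly 450-base product is long for this amplification method, but stool supplies ample template. Reference C. difficile DNA will be positive as intended, and no-template controls may stay flat, although traces of bacterial DNA in the reagents could light those up too.

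Expect the tcdB channel to separate the groups, with the ten toxigenic stools positive, barring low load or inhibition, and the ten Salmonella stools negative. Expect essentially all twenty to be positive in the 16S channel, with no dependable difference in strength. Staff would therefore misread the Salmonella patients as carrying non-toxigenic C. difficile. Before training, replace that target with a species-specific region of gluD or tpi, keeping a T7 promoter on one primer, and validate it against C. difficile-negative stools. The present 16S design could serve only as a control for bacterial DNA extraction and amplification.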